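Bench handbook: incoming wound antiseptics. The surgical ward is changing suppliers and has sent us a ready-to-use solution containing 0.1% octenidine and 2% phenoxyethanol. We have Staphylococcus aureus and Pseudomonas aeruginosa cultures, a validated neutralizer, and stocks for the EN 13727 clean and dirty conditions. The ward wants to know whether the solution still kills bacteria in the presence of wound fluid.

A hasty report could misjudge a chlorine rinse, because low albumin overstates its killing in exudate and albumin with erythrocytes can understate it. Such rinses need peptone plus low albumin.

1. Check the active ingredient, because that error comes from chlorine consumption. This product is octenidine/phenoxyethanol, for which load choice makes no detectable difference.
2. Run the usual clean and dirty conditions, since no special load is needed.
3. Neutralize at the contact time, so that killing stops before plating.
4. Report the log reductions as measured, identifying them as suspension results.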